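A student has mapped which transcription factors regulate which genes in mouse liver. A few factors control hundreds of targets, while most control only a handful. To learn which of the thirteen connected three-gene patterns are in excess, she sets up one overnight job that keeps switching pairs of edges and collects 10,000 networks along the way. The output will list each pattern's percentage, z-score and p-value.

**Question 1. All the comparison networks come from one continuous job. Why does that matter, and what should she do?**

Each network inherits much of the previous one's wiring, and the process may dwell among similar arrangements. The spread then tends to be too small, while the mean may be off either way. Another night's job could give very different significance.

Her most important step is to run a minimum of four chains from distinct seeds, storing per-network counts. She should compare their histograms, means, standard deviations and verdicts, because a confined chain may appear normal in isolation. She should also estimate how many independent draws her N networks are worth, using N/(1 + 2Σρ), where ρ is the autocorrelation at each lag.

Disagreement calls for more switches before and between samples. Random stub pairing, with complete rejection of invalid networks, avoids dependence but is probably too slow with such hubs. Lasting disagreement leaves significance unresolved.

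**Question 2. Does an unusually high percentage mean that liver has extra copies of a pattern?**

It need not. The percentage is a concentration, whose denominator is all connected three-gene subgraphs. If randomized networks contain more of those, a pattern can have a higher share in liver despite having fewer copies. She should select her statistic before running anything, calculate both, and word her claim accordingly.

**Question 3. Once the chains agree, what can she report?**

Counts may be skewed or have several peaks, so she should use p = (b + 1)/(N + 1), with b the number of networks tying or surpassing liver. Values under about one over the effective sample size are beyond her resolution. She should require p below 0.05/13 and correlate pattern counts across random networks to spot redundant findings. Her report should give the statistic, switching settings, fold enrichment, empirical p-value and range among chains. Agreement cannot establish uniform sampling, and how widespread these problems are remains unknown.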